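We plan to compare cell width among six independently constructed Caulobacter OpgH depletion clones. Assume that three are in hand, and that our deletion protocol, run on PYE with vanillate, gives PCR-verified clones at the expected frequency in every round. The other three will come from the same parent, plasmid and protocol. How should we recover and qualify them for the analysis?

The remaining clones will be recovered on PYE with vanillate. Construction of OpgH depletion strains can fail on PYE while succeeding on M2G minimal medium, which is why a new effort would start on M2G. Our protocol already delivers verified clones at the expected rate, so there is no recovery problem to correct. We will start separate cultures, confirm loss of native opgH and presence of the inducible copy by PCR, and check vanillate dependence. One confirmed clone from each culture will enter the width analysis, with the construction medium unchanged.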